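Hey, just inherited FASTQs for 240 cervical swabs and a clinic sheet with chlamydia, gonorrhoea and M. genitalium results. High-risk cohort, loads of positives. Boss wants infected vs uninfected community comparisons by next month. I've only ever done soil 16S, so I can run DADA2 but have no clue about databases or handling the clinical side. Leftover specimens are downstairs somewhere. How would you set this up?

I'd keep DADA2, but start with the clinic sheet, because your comparison depends on who counts as uninfected. Ask which assays were used, whether they were run on genital samples from the same visit, and whether blanks mean untested. Nucleic acid tests are what you want, since culture and microscopy miss infections. Request age, recent antibiotics, contraception, bacterial vaginosis, HIV and Trichomonas status, and check for repeat visits.

Find the leftovers this week and confirm that ethics approval covers retesting. If results are missing, mistimed or from weaker tests, run a multiplex STI PCR, including on the negatives. Never overturn a positive using 16S, which often misses these organisms.

Check the primers, trim them and process each run separately. Assign genera with SILVA, then species with speciateIT, because Lactobacillus crispatus and L. iners have very different associations with infection. BLAST against type strains is a workable fallback for the top ASVs. Use decontam if you have blanks, drop libraries below roughly 2,000 to 5,000 reads, and assign community state types with VALENCIA. Unlike in soil, one species at 95% is normal.

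Before fixing the groups, search every library for Chlamydia using the SILVA assignments, since speciateIT may miss it. Where chlamydia is common, reads in test-negative women may well be missed infections, as even sensitive tests depend on what the swab collected. Check blanks and neighbouring wells for contamination, then run replicate chlamydia qPCR on freshly extracted leftovers, alongside blanks and some women negative by both methods. Reclassify confirmed cases, keeping the original labels for a sensitivity analysis.

Make any infection versus negative for all three your primary comparison, with individual pathogens secondary. Remove the three pathogens' own reads first so the result isn't circular. Compare Shannon diversity, run Bray-Curtis PERMANOVA (adonis2, by = "margin", 999 permutations) with batch and the main clinical covariates, and check dispersion with betadisper. Use ANCOM-BC2 for taxa present in at least 10% of samples, at 5% FDR. If women contributed several swabs, keep the first or use mixed models.

For your boss, stacked bars ordered by community type and a logistic regression of infection on type will be the clearest outputs. Tabulate infection against extraction plate and run early, because no model can rescue positives and negatives that were processed entirely separately.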